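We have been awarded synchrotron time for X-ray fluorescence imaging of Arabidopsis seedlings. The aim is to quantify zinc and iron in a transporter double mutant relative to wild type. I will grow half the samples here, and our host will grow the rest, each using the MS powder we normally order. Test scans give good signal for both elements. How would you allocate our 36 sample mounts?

Spend the mounts on defined media, because your two powders may not be equivalent. Standard MS has no citrate, yet a commercial version can contain 50 µM. That can bring seedling iron down and separate genotypes in zinc. Imaging would record those changes as faithfully as a digest would, and normalising to wild type cannot remove an effect that differs by genotype.

1. Prepare one batch of MS from its component salts, using citrate-free additives.
2. Divide it into three and add 0, 0.5 or 1 mL of 100 mM citrate per litre. Set each to pH 5.7.
3. Grow everything at one site, including both powders as extra conditions. Ask the suppliers about chelators and stabilisers.
4. Mount three independent, equally aged replicates per genotype on each of the five media. This leaves six spare mounts.
5. Compare mutant-to-wild-type signals across 0, 50 and 100 µM citrate, testing for an interaction.

The effect has little independent confirmation, and individual seedlings vary, so check pooled digests before travelling. Label every image with its medium and citrate concentration.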